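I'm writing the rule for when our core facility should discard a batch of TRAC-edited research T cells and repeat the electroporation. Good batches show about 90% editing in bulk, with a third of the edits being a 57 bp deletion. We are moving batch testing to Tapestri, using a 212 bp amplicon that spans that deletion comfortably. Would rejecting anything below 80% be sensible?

That rule could discard good batches. Short single-cell amplicons can lose deletions upward of 40 bp or so even when they span them, and yours shrinks to 155 bp. Until you validate it, assume that only the small indels will register, so a good batch could read 90% × (1 − 1/3) = 60%. This is a rough forecast with little evidence behind it, so keep accepting batches by bulk sequencing for now. Run a good batch through both assays, check how much of the 57 bp allele survives, and then set your threshold.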